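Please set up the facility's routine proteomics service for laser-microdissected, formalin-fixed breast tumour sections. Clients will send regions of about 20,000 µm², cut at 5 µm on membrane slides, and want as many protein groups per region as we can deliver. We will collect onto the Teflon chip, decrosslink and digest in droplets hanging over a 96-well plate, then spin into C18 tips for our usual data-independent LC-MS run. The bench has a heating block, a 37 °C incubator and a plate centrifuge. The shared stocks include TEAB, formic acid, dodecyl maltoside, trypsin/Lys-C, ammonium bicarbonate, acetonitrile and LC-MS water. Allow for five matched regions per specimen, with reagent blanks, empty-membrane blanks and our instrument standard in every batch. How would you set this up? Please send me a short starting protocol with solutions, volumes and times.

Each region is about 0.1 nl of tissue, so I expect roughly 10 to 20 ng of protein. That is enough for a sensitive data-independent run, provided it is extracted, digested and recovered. Each additive should have a job in this particular vessel. Dodecyl maltoside keeps protein off tube walls, yet these droplets barely touch a surface and hang by the surface tension that detergent lowers. Reasoning cannot settle the net effect. Limited experimental evidence with such chips suggests that protein counts tend to be highest with no detergent at all. Laboratories disagree on this, so I would omit it provisionally and test 0%, 0.02% and 0.1% on five matched regions each, searching the conditions separately.

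For the service, put 13 µl of 25 mM TEAB on every region and blank. Hang the droplets over a prechilled plate so that vapour saturates each well, and give them 40 minutes on the open 90 °C block. After five minutes of cooling, digest with 2.5 µl of trypsin/Lys-C at 10 ng/µl for an hour at 37 °C. Stop with 1 µl of 10% formic acid, spin into conditioned C18 tips for one minute at 800 g, and run with the instrument standard.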